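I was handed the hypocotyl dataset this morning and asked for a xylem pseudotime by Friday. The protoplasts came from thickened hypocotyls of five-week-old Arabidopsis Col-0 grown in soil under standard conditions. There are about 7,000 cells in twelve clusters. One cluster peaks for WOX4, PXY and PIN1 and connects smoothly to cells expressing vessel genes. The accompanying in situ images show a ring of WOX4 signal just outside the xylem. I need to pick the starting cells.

When would I distrust those markers? In protoplasts from peeled woody stems, most initials have left with the bark, and ray parenchyma can become the strongest source of all three transcripts. Rays also cross young xylem, so a stain can appear to confirm a root that is really an endpoint. With that material, I would match clusters to microdissected ray, vessel and fiber transcriptomes before drawing arrows. Labs have had mixed results on this, so it needs checking in each such sample.

These are normally grown Arabidopsis hypocotyls, though, and they have no rays. There is no ray population to mistake for cambium, and no reason to book the microdissection microscope. The markers and the stained ring support the ordinary reading.

I will label the cluster cambium, subset it with the xylem cells, and root pseudotime there. As usual, I will check that meristem genes fall and secondary-wall genes rise toward the vessels, and that choosing different starting cells within the cluster preserves the order. Friday's figure will describe the path as inferred, since we have no lineage tracing.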